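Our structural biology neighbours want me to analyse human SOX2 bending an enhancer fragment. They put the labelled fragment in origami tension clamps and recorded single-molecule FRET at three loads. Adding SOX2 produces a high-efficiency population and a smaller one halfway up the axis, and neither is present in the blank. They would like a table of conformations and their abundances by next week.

Before that smaller population gets a row in the table, I need to know whether SOX2 produces it without origami. Their blank would miss anything requiring both. I will ask for the identical labelled fragment as a plain duplex, with and without SOX2, in matching conditions. I also want a cut-spring clamp, plus comparisons with another sequence and protein.

Should the population be absent from plain DNA but persist throughout those origami samples, I will model it as carrier background. I will estimate its area from normalised histograms with clearly resolved outer peaks and hold it constant in three-Gaussian fits. The table then lists A_bent/(A_bent + A_unbent). Adding background to the bent count would exaggerate bending most where there is least of it. Residuals and refits with other plausible areas will show how safe the numbers are.

I do not know that SOX2 gives any such background. If plain DNA shows the population too, or load changes it systematically, its area stays adjustable while I consider dye effects, partial bending and rapid exchange.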